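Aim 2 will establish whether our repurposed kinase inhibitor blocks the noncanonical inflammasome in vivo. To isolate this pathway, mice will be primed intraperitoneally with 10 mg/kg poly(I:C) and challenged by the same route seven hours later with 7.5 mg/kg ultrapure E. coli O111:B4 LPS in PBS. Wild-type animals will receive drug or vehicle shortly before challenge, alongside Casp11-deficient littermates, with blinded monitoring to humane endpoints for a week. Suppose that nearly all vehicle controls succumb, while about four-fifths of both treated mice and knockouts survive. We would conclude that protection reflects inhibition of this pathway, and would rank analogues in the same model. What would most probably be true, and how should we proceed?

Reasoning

The knockout result would show that death in this model depends largely on caspase-11. Littermates make background differences unlikely, ultrapure LPS limits contaminating agonists, and dosing almost seven hours after poly(I:C) makes interference with the initial priming a small concern.

The harder question is whether matching the knockout's survival places the drug in the same pathway. Poly(I:C) bypasses the need for TLR4 to induce caspase-11, but your wild-type mice still have TLR4, and 7.5 mg/kg LPS will stimulate it strongly. Death can therefore require both caspase-11 activity and a parallel cytokine response, including TNF, so that removing either rescues most animals. A kinase inhibitor given just before challenge is well placed to suppress that response or the tissue injury it causes. Those processes rely heavily on kinases, whereas LPS binding by caspase-11 and cleavage of gasdermin D do not intrinsically require one.

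Could treating the knockouts distinguish these explanations? With four-fifths already surviving, there is too little room to see added protection. Lower serum IL-1β would also be ambiguous, because its production depends on transcription and NLRP3 as well.

I would expect the protection to be real, but think it more likely than not to arise substantially outside the noncanonical inflammasome. That is a moderately confident judgement without knowing the kinase, while I am quite sure survival alone cannot establish your claim. Ranking analogues this way risks selecting better general suppressors of endotoxin shock.

Before ranking, repeat the comparison in poly(I:C)-primed Tlr4-deficient mice, with a challenge established to be caspase-11-dependent in that background. In those animals, measure early tissue gasdermin D cleavage alongside caspase-11 abundance. If protection persists and cleavage falls with caspase-11 expression intact, pathway inhibition is well supported, and you can rank analogues on that cleavage readout.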